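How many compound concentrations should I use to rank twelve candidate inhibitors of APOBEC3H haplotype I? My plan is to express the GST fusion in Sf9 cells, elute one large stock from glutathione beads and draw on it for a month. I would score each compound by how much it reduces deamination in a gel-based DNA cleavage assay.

Change the enzyme source before choosing doses. Your Sf9 fusion edits DNA while on glutathione beads, but eluting it leaves no detectable activity to inhibit. A month's stock of beads is also unsuitable, because they lose activity at 4°C.

Either prepare fresh washed beads for each run, or get soluble enzyme by expressing Strep-Flag-tagged haplotype I in human 293T cells and eluting from Strep-Tactin with 2.5 mM desthiobiotin. With your present construct, dispense equal portions of fresh beads, try about eight doses, and normalize to vehicle-only beads from that day.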